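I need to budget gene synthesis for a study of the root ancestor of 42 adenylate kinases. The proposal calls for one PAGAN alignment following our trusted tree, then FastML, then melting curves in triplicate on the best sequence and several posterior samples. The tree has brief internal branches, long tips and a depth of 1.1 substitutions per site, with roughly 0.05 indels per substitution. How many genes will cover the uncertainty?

Before counting, I notice that all the genes descend from one approximate calculation, which we trust because we've fed it good information. That trust may be deserved on average and misplaced for our particular target. And sampling afterwards won't expose an error that every sample inherits.

FastML's posteriors take the alignment as given. If PAGAN serves the root badly, ten variants could share the same false segments, melt at similar temperatures, and persuade us that the result is robust.

There is a specific reason to fear this. For families like ours, at least in simulation, PAGAN and Clustal Omega do worse near the root when handed the true tree, even as other nodes improve. Why is an open question. PRANK improves at all depths, and MAFFT L-INS-i gives better roots still.

So the budget has to cover different alignments. I'll schedule L-INS-i (`--localpair --maxiterate 1000`) and tree-guided PRANK in place of the PAGAN run, then reconstruct from each, untrimmed, on our trusted tree. Provisionally I'll cost four genes, the best root and one posterior sample from each alignment. The final number can wait until I see how far the two roots disagree, and whether either is suspiciously longer than the living kinases.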